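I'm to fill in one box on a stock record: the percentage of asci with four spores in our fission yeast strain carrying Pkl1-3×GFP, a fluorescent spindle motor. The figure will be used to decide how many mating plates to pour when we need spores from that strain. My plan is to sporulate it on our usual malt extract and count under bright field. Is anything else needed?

This tag matters when someone measures meiotic spindles. In fission yeast it lengthens meiosis I metaphase and shortens that spindle while spore counts stay normal, so spindle work needs a phase-by-phase comparison with untagged cells.

My box asks only for this strain's own spore yield. Counting measures that directly, whatever the spindle did on the way, and nobody will infer spindle behavior from it. I'll count a few hundred mature asci, divide the four-spored ones by the total, multiply by 100 and enter the figure.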